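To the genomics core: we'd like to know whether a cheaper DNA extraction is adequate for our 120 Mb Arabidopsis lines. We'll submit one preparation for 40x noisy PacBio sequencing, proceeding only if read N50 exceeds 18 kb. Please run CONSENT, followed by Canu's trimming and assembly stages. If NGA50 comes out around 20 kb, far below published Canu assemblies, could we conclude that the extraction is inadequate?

Sheared DNA is the obvious fear with a cheap extraction, but your read-length threshold takes care of that. We are more concerned that you would be judging a sample with altered software, against expectations set by the standard version. Exchange one stage of an integrated program, and the remaining stages may refuse much of what they are handed. The output then looks poor however good the sample is.

Your request exchanges Canu's correction for CONSENT. The errors that survive are probably more than Canu's overlap and trimming filters will tolerate, though the cause hasn't been established. The result would be biased against the extraction, and you could abandon a perfectly good method.

An NGA50 of 20 kb is about what this software combination can produce on its own. At your genome size it can cost 13- to 30-fold in NGA50, and on real reads about a third of the assembled length, while miniasm makes long contigs from the very same file. You could conclude nothing about the extraction.

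We suggest running all of Canu on the raw reads, and treating a preparation made by your usual method identically. A small control genome would be no substitute, as it can conceal this sort of incompatibility. Should you prefer miniasm, we would try both corrected reads and raw reads with polishing afterwards, because early correction sometimes fragments that assembler too. For each preparation we'll report NGA50, misassemblies and base accuracy, with total length and length in contigs over 50 kb as fractions of 120 Mb.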